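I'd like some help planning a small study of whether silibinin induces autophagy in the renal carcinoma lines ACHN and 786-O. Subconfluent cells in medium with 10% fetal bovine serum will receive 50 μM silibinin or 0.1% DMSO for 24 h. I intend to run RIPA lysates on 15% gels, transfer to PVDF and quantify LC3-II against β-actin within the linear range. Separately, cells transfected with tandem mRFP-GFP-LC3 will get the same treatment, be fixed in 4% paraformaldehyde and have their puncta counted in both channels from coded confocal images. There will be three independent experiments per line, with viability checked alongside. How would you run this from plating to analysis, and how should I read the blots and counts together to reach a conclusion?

I start with what the blot measures, which is the standing pool of lipidated LC3. That rises with either faster production or slower clearance, so could a lysosomal block fool me? On the blot alone it could, but the tandem reporter addresses this. Acid quenches GFP while mRFP persists, so induction adds red-only puncta, whereas failed fusion or acidification accumulates yellow ones. If silibinin did nothing, both counts would match DMSO.

I also wonder about fixation, since losing the pH gradient can revive some GFP. It would have to erase most red-only puncta to defeat the comparison, and they normally remain distinguishable after brief paraformaldehyde fixation. A starvation control would confirm that.

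I would plate cells to reach roughly 70% confluence at harvest, transfect those on coverslips a day before dosing, and give all wells fresh medium with matched DMSO. Alongside, I would include two hours of starvation, plus vehicle and silibinin wells receiving 100 nM bafilomycin A1 for the last two to four hours. At 24 h I would check viability, lyse on ice with protease inhibitors, transfer to 0.2 μm PVDF and quantify LC3-II against actin. I would fix coverslips for about 15 minutes, image promptly at constant settings, and count yellow and red-only puncta in roughly 30 to 50 modestly expressing cells per condition, comparing experiment means for each line.

The design can answer your question. I would conclude induction if LC3-II and red-only puncta both rise, usually with more yellow puncta too, while viability is largely preserved. Higher LC3-II with silibinin plus bafilomycin than with bafilomycin alone would confirm increased production. More LC3-II and yellow puncta with flat or falling red-only counts would indicate impaired clearance. If neither readout changes and the controls work, I would report no detectable induction at this dose and time.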